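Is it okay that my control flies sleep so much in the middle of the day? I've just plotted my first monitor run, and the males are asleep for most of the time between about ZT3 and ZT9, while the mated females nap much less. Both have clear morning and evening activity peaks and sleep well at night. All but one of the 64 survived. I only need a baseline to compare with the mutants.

Yes, that's completely normal. You're seeing the midday siesta, which is typically long in males and much shorter in females, especially after mating. With clear morning and evening peaks, solid night sleep and 63 of 64 surviving, you have a good baseline and can go ahead with the mutants.

Run controls alongside the mutants each time, since sleep varies between runs with food, temperature and handling. Match them for genetic background, age and mating status, and analyze the sexes separately. About 16 to 32 flies per genotype and sex, repeated in two or three independent runs, is usual. Spread the genotypes across monitors so that shelf position can't masquerade as a phenotype.

Keep the conditions you used this time. A typical setup is flies about 3 to 7 days old at 25°C on a 12:12 light cycle, with the first day or so discarded and the next three to five analyzed. Use the standard definition of sleep as at least five minutes without a beam crossing, and remove dead flies from the analysis, including your one, because they score as excellent sleepers.

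Report day and night sleep separately, along with bout number and length. Also check activity per waking minute, which helps distinguish a sleepy mutant from a sluggish one. Your males have little room to sleep more at midday, so an increase may be easier to see in females, while a lost siesta will stand out in males.

With mated females, watch for larvae in longer runs, because they churn up the food and can trip the beam. Tubes made with 5% sucrose and 2% agar largely avoid that, but if you change food, change it for every genotype.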